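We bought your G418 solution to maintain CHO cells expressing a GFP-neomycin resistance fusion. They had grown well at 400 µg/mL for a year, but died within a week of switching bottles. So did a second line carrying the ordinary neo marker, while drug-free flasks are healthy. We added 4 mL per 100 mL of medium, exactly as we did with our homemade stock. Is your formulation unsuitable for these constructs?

The likeliest cause is a more concentrated stock, as G418 suits both constructs. Your 4 mL per 100 mL gives about 400 µg/mL from a 10 mg/mL stock, but ready-made solutions are commonly 50 mg/mL. That would give about 2,000 µg/mL, enough to kill even resistant cells.

Please check the label. At 50 mg/mL, add 0.8 mL per 100 mL. Check also whether both stocks were specified as active drug, since powder is often only about 70% active by weight.

Discard the medium and restart from frozen vials or your drug-free flasks, letting thawed cells recover for 48 hours before selection. If the bottle is actually 10 mg/mL, send us the lot number and run a kill curve from 100 to 800 µg/mL alongside parental CHO.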